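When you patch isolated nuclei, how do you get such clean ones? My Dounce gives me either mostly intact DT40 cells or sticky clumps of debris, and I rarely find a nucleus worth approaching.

The usual trick is to homogenise gently, accept that most cells stay intact, and pick out the good nuclei under the microscope. Your sticky clumps are probably DNA from ruptured nuclei. DT40 cells have little cytoplasm, so the gap between breaking the cell and breaking its nucleus is narrow.

Start with a healthy log-phase culture, wash in cold PBS, and resuspend at a few million cells per mL in ice-cold isolation solution. A standard choice is 150 mM KCl, 250 mM sucrose, 10 mM Tris at pH 7.3 and 1.4 mM mercaptoethanol, with fresh protease inhibitors. Homogenise about 1 mL on ice with slow strokes and no bubbles. Check a drop with trypan blue every two or three strokes, since free nuclei stain and intact cells do not. Stop when perhaps a quarter are stained, or sooner if strings appear, and keep the same pestle and volume thereafter.

If the cells resist, swell them for five to ten minutes in hypotonic buffer, such as 10 mM HEPES, 10 mM KCl and 1.5 mM magnesium chloride, then homogenise and restore tonicity immediately. If your Dounce remains all or nothing, try a Duall homogeniser or a few passes through a 25 to 27 gauge needle. Avoid detergents, which strip the membrane you want to patch, and skip pelleting, which glues nuclei together.

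Add 20 to 50 µL of homogenate to the bath, let it settle on clean glass for five to ten minutes, and gently perfuse away debris. Use a light polylysine coating if nuclei wash off. Look for smooth, round nuclei without a cytoplasmic rim, although one protruding from a broken cell can be usefully anchored. Comparing with your stained sample helps train your eye.

Approach with a polished pipette of about 10 to 20 megohms under slight positive pressure, and use very little suction. Make fresh homogenate every hour or two, as sealing deteriorates with time.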